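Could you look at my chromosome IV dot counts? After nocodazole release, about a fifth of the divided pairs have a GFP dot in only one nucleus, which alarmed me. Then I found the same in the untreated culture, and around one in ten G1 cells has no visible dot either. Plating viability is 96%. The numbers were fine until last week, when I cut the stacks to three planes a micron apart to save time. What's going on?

Your shorter stacks are almost certainly missing dots. Three planes a micron apart span only two microns, so a dot can lie above or below the stack, or look too dim between planes. The numbers fit, too: if you miss one dot in ten, about 18% of normal pairs will show a dot in only one nucleus. The matching untreated result and 96% viability also argue against real loss on that scale.

Go back to your old settings, or cover 5 to 6 µm in steps of about 0.3 to 0.4 µm. To confirm it, take full stacks of untreated cells, score them, then rescore the same images using only three planes a micron apart. The missing dots should return only in that reduced set. If full stacks still leave many G1 cells blank, check the illumination and try a fresh isolate from the freezer, since operator arrays can shrink.

Reimage the affected experiments rather than subtracting the background, which would swamp a modest nocodazole effect. To save time, use 2×2 binning or fix samples and image them later, and keep the fraction of dotless G1 cells as a quality check for each session.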